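Seeing fly salivary nuclei begin replication raggedly after a 37 °C shock, a hasty reader would blame insufficient heat for the inducible trigger gene. Yet 35 °C synchronises them better, probably because they recover more evenly.

Likewise, DNA origami, folded from strands by cooling, can be finished in hours. Additional warm days mainly add clumps, probably as completed pieces stick together. Both treatments can outrun their purpose.

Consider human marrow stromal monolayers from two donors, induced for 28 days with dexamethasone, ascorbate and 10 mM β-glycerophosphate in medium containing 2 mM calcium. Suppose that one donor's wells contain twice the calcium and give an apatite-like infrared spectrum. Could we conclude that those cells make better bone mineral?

Only a forceful setting is represented, and such settings often add faulty product. Phosphate here parallels the heat or the folding time, and precipitate the clumps, so calcium may flatter the apparent winner. Unlike a thermostat setting, this dose is also uncontrolled. Release from β-glycerophosphate depends on donor, culture age and feeding, and the resulting phosphate alters osteoblast markers too.

The conclusion must wait. Because laboratories report mixed results, check both donors again, substituting 3 mM sodium phosphate at pH 7.4. Extract the layers in acid and assay calcium with o-cresolphthalein complexone and phosphate with malachite green. A molar calcium-to-phosphate ratio well below 1.63 suggests nonspecific precipitation, which infrared spectra can miss.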